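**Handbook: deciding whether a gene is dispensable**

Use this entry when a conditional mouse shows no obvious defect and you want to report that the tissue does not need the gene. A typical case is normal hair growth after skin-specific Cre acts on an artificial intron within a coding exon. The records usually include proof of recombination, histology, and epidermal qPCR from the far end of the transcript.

1. Count the host exon's bases beyond the insert. The cassette's donor can splice past them to the next exon, in some transcripts before Cre and potentially all afterwards.
2. If the count divides by three, withhold your conclusion and favor a frameshifting site, because functional protein could explain the normal coat.
3. Quantify that stretch's junction with the next exon against wild type, with and without Cre. Far-end qPCR includes skipped messages, so a lower junction value supports skipping.
4. Repeat this for every allele, confirming protein loss where possible. Reports conflict, and skipping's frequency remains unknown.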